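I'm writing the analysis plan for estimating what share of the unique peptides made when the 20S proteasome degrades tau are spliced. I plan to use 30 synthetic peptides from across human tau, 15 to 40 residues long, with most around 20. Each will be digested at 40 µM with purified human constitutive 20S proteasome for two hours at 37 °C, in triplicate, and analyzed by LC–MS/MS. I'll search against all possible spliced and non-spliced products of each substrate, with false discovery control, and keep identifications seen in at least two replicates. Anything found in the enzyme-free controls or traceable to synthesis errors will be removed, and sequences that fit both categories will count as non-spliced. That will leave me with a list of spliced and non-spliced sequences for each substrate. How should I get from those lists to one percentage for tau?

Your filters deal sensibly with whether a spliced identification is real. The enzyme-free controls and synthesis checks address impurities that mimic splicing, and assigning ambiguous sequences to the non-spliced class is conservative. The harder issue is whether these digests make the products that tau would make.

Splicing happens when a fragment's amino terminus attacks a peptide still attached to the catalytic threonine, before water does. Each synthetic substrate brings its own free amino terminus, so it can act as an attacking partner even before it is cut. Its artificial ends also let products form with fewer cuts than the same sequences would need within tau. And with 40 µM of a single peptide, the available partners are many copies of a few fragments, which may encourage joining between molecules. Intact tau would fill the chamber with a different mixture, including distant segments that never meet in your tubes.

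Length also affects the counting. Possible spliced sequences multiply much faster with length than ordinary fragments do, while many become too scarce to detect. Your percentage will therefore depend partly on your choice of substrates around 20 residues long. Can you tell which entries on your lists owe most to the short substrates? For the end effect you can, because those products still carry the substrate's first or last residue. Your panel has sixty ends where tau has two. If end fragments are plentiful and ready to join, counting everything risks overstating splicing. A product made wholly from the interior needed the proteasome to cut every boundary, as nearly all products of tau would.

So map each sequence to its substrate and call it terminal if it includes the first or last residue, in either partner for a spliced peptide. Apply the same rule to non-spliced products, and set aside sequences that could be either terminal or internal. Then pool the internal products, count each sequence once, and divide the spliced ones by that total. Use this as your estimate for tau, with the terminal share reported separately.

Few spliced sequences may remain, so resample whole substrates for an interval. The figure is an approximation, since the panel cannot reproduce distant splices or tau's mixture of partners.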